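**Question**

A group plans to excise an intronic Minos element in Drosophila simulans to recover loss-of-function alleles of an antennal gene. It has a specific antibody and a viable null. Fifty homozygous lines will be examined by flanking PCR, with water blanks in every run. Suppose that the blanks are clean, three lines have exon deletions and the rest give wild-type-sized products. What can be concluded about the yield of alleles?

**Model answer**

Reagent contamination is an unlikely source of the normal bands, given the clean blanks.

The difficulty is that the count admits only candidates showing a particular signature. When some true cases lack it, the total is too low and the survivors look misleadingly alike. In long-read sequencing, for example, software that demands a set drop in coverage can miss a real deletion and make an affected person appear to be a carrier.

Here the signature is a visibly altered product. Small or distant lesions would be scored as precise excisions, so three is a minimum, assuming that those deletions disable the gene. Nor would it follow that loss of function requires exon damage.

In D. melanogaster, a Minos line can lack detectable protein despite complete excision and intact exons, possibly through loss of intronic regulatory sequence. With just one allele as evidence, this is a suspicion for D. simulans. To settle it, stain all fifty lines alongside wild-type and null animals. Test those with reproducibly reduced signal for complementation with the null, then sequence the entire locus, including introns, against the parental chromosome. Until then, none of the other 47 should be discarded or used as a control.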